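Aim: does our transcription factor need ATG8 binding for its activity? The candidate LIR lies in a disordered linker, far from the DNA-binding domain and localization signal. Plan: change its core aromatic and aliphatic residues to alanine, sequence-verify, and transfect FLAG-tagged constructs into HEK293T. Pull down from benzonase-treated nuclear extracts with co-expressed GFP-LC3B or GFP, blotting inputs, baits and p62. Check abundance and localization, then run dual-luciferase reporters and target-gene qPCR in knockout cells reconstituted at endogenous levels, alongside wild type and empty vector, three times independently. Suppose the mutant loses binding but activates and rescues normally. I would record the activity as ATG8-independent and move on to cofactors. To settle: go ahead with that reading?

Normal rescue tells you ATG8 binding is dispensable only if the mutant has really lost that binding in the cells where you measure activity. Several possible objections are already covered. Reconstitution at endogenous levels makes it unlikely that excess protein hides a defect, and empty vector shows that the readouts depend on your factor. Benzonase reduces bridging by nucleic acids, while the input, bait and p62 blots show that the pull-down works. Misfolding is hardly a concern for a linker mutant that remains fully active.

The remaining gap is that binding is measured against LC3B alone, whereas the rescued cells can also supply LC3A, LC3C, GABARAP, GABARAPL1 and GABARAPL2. What does your mutant still offer those five? Its flanking sequence is intact, and contacts outside the core help set a LIR's strength and paralog preference. Two alanines may be enough to lose LC3B yet leave other family members bound at the same site. If one of them can do the job, rescue would be normal even though the motif is essential. Your controls cannot exclude this, since none uses another ATG8 as bait.

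Hold off on that reading. Extend the pull-down to all six paralogs, and add a mutant lacking about ten residues across the core and C-terminal flank, in case the substitutions leave residual binding. Carry both mutants through your reporter and rescue assays, and record ATG8 independence only if activity survives in one whose binding is strongly reduced for every paralog that wild type binds.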